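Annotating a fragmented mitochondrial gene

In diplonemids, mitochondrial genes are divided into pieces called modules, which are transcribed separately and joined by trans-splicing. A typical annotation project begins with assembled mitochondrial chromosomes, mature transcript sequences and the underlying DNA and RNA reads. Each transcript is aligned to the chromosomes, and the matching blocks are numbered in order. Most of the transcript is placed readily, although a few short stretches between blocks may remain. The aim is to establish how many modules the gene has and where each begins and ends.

The telling detail is that the unplaced stretches lie at junctions, where substitution editing often occurs in dense clusters. Aligners stop at these clusters, so the end of an ordinary module can resemble a missing mini-module. Smaller search words may still miss it.

Test both neighbours first. In transcript orientation, extract somewhat more than the gap length of genomic sequence after the upstream match and before the downstream match. Recode G as A and T as C in both genome and cDNA, then continue each alignment without gaps. Restore the bases and require every difference to be genomic A opposite cDNA G (A-to-I) or genomic C opposite cDNA T (C-to-U). With equal base frequencies, L recoded bases match by chance with probability 0.5^L, so very short extensions prove little.

If the extension fits, enlarge that module and keep the count unchanged, using DNA reads to exclude genomic variants. Leftover junctional T runs may be appended uridines. If neither flank fits, search all contigs and raw DNA reads with the same tolerance, leaving the stretch unassigned meanwhile.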